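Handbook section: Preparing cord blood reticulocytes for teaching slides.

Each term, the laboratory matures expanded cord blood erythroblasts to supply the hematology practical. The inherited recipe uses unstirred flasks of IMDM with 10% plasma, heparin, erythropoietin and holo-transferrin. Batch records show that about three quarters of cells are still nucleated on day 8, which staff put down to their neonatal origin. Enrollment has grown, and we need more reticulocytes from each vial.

Every recorded batch used IMDM, so the records cannot separate neonatal biology from an effect of the base. Prepare the next batch as follows.

1. Use human plasma-like medium (HPLM). This matters most, because IMDM can restrain enucleation even with plasma present. In adult cells, the switch can roughly double the day 8 rate and raise cell numbers.
2. Keep a matched IMDM flask for at least three cords, with the same supplements, density and feeds. HPLM supports cord cells, but the size of their gain is uncertain.
3. Add 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. Less serum reduces enucleation, while insulin and heparin add no yield here.
4. Replace the medium on days 3 and 6. Cells need erythropoietin for only three days, but serum and transferrin through day 6.
5. Collect around day 8, when numbers have leveled off. Score CD235a-positive, DRAQ5-negative cells and inspect a cytospin. Omit free nuclei under about 7 µm, which inflate counts.
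6. Adopt the base with the greater viable count × enucleated fraction ÷ cells seeded, since that determines how many slides a vial supplies.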